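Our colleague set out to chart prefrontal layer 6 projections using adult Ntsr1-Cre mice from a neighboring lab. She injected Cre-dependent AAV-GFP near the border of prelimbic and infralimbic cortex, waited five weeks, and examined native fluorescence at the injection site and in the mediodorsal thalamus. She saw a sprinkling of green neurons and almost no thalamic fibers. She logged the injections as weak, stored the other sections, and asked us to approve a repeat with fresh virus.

The repeat should wait, because these injections may have worked. She judged them by the line's behavior in primary cortex. In medial prefrontal cortex, GN220 can label relatively few layer 5a neurons, none in layer 6, and a dense projection to the nucleus accumbens, which she never examined. A line listed as GN209 instead labels mainly layer 6 corticothalamic neurons and scattered layer 5 cells. These conflicting descriptions rest on few animals, and the role of founder line is untested, so she must establish her own pattern. The first three steps matter most.

1. Ask the donor lab exactly which line it supplied.
2. Immunostain GFP to recover faint cells and thin axons, and counterstain the layers. Calbindin marks layer 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. Layer 5a is the gap between the first two bands. Count labeled cells by layer, since sparse labeling can itself explain missing thalamic fibers.
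3. Image both accumbens and thalamus as part of a whole-brain series at 300-micrometer intervals. Outline accumbens with calbindin and the ventral tegmental area (VTA) with tyrosine hydroxylase.
4. Divide axon length by imaged volume in each target, and express the densities as ratios within each brain.
5. Inject the original virus into primary motor cortex of separate mice from this colony. Normal layer 6 labeling there argues against a bad virus or line.
6. Verify the targets with a retrograde tracer, because layer markers cannot prove where a cell projects. Expect most accumbens-projecting cells in layers 2/3 and 5a, and nearly all VTA-projecting cells in 5b and 6.

If she finds layer 5a somata and a richly innervated accumbens, fresh virus is unlikely to help. FoxP2-Cre would then be a better route to prefrontal layer 6, provided she allows for some layer 5 labeling and for axons in VTA as well as thalamus.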